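Reading hastily, I'd have said that catalysis is irrelevant when a potent enzyme and its "dead" mutant both stop yeast growing. But with expression turned down, only the normal enzyme does so. The mutant probably keeps a trace of activity that heavy expression magnifies, so a disabled protein can imitate a working one. Now for my own job.

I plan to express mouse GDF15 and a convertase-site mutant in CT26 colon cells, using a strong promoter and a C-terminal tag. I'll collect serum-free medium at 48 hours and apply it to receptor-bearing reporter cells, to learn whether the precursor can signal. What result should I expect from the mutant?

I too am overproducing something disabled by a small change, and feeding it into an amplifying response. Under those conditions, a minor surviving fraction can produce much of the full effect.

My equivalent of residual catalysis is residual cleavage. The mutant medium could signal even if the precursor is inert, and I'd wrongly declare maturation unnecessary. I can't predict whether it will, because that depends on CT26's proteases. Nor would lowering expression, as in yeast, tell me whether a different site is being cut.

Human GDF15 R193A resists processing in SW480 yet yields mature-sized protein in Caco-2, possibly via residues 209–212, so each host needs its own test. I'll check the full mouse precursor for arginines separated by two residues. Then I'll run vector, wild-type and mutant media on a reducing anti-tag blot, and calculate mature signal over mature plus precursor. Only if that fraction is negligible will I credit signalling to the precursor.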